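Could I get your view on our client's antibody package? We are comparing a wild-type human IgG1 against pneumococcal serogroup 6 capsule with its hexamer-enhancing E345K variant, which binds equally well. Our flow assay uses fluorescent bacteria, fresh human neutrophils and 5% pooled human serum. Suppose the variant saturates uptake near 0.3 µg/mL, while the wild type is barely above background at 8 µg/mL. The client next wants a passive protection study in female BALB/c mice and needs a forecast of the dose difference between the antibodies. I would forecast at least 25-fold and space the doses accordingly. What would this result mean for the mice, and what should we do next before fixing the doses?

Dividing 8 by 0.3 gives about 27, and since I am comparing saturation with barely detectable uptake, the gap in this assay is probably larger still. Equal binding makes affinity an unlikely explanation. Pooled serum may contain pneumococcal antibodies, but both arms share them, and the low wild-type signal suggests they contribute little. Attached bacteria could be counted as ingested, though that would hardly erase so large a difference in opsonisation.

What troubles me is the setting both antibodies share. With 5% human serum and neutrophils alone, the assay probably rewards efficient C1q recruitment above everything else, which is exactly what E345K improves. The wild type may sit just below a threshold for complement deposition, making the ratio enormous. No control run under those same conditions would tell me whether that threshold exists in an animal.

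A mouse supplies undiluted mouse complement, liver and spleen macrophages, and many hours for clearance. Human IgG1 engages mouse Fc gamma receptors well, so the wild type has routes to protection that my assay underrepresents. Meanwhile, the variant's advantage depends on mouse complement, whose classical pathway may reward it less. Both considerations point towards a narrower gap. Faster clearance of the variant is conceivable, but should matter less in an acute challenge, and using only females limits generality without unbalancing the comparison.

Would repeating the assay with mouse serum give me the number? Mouse complement loses activity readily outside the animal, and I would still be missing organ clearance. Yet if I offset the doses 25-fold and the true difference is fivefold, I could underdose the variant and make the better antibody look worse.

I would withdraw the 25-fold forecast. I expect the variant to protect at a lower dose, by roughly three- to tenfold. I am fairly confident of the direction, but much less sure of the size. Next, we should design the mouse study around one shared series of threefold dose steps, spanning about 0.1 to 30 mg/kg for both antibodies, and estimate the ratio from those protection curves.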